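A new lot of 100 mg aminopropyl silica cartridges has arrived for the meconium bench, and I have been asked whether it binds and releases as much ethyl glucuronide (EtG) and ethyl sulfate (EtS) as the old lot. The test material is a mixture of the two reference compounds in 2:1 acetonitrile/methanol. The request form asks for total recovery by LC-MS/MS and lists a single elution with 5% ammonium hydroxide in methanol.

Recovery figures like these come from loading a known amount, eluting it and comparing its response with that of an equal amount that never touched a cartridge. Anything else in the load can affect that response if it reaches the same vial.

That becomes a problem with meconium extracts, because ammonia in methanol releases their interferences too. For those I would collect EtS with ammonia in acetonitrile, wash with 1% formic acid in methanol and collect EtG at 3%. But my load is just reference compounds in solvent. There is no matrix to separate, and methanolic ammonia should release nearly all of both analytes.

I will follow the form. I will condition cartridges from each lot with methanol and 1% aqueous formic acid, load, wash with methanol, dry and elute once. After evaporation and reconstitution, I will calculate recovery as 100 × processed response / unprocessed response at the same final volume. My report will say that the comparison covers binding and release from solvent.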